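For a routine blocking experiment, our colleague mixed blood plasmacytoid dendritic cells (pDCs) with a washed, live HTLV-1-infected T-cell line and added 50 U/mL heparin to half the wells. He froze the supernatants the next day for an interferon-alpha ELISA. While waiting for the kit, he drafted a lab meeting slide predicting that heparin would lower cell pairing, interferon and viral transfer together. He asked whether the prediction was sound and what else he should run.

The usual approach is to reason that HTLV-1 binds heparan sulfate, so soluble heparin must compete, but this treats cell-associated virus as free particles. His cells carry virions within an intact surface matrix, the viral biofilm. That matrix probably shields them, and a long, multivalent polymer such as heparin may fasten it to pDCs. The slide should predict more conjugates and more interferon, with transmission possibly unchanged.

We recommended the following work.

1. Test infected-cell supernatant and separation by a 0.4 µm transwell to establish that sensing needs contact. Use a soluble TLR7 agonist, with and without heparin, to confirm that the pDCs respond and to detect direct effects on them.
2. Repeat the co-culture with about 20,000 cells of each type and several heparin doses. Read interferon at 20–24 hours against the same donor's untreated wells.
3. In parallel, use fluorescent infected cells in low-adherence plates. Harvest gently at 4–5 hours, fix, stain for CD123, and collect about 8,000 imaging flow cytometry events. Confirm that the scored pairs really touch.
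4. Divide conjugates by the sum of conjugates, single pDCs and single infected cells, keeping the seeding ratio fixed.
5. Stimulate pDCs with isolated biofilm, adding heparin only after extraction so that it cannot loosen the matrix during preparation. A rise here would show that pairing cannot explain everything.
6. Assay transmission to reporter T cells independently.
7. Include the envelope's receptor-binding domain, which should reduce binding, interferon and transmission.

If contacts and interferon both increase while the agonist response stays level, he can argue for an adhesion effect. He should keep comparisons within one infected line, since contact frequency need not explain differences between lines. He should also leave any fold change off the slide. The supporting evidence is narrow, bridging remains an inference, and his own dose series must supply the size.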